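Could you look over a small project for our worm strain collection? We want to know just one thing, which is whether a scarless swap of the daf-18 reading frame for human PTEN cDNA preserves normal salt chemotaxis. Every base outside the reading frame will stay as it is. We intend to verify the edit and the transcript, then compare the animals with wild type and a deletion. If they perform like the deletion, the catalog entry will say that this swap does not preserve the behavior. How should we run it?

Your design fits your question. Trouble arises when a failed replacement is taken to mean that the human protein cannot substitute. PTEN can fail between the native daf-18 promoter and 3′ UTR, yet rescue at least partly with GFP::T2A, the unc-54 3′ UTR and a retained selection cassette. You are asking about the scarless allele itself, however, and a strain with those additions could not answer that.

1. Make the exact replacement, and sequence the insert and both junctions to establish that it is the allele you mean to describe.

2. Obtain homozygous animals and check for full-length mRNA by RT-PCR.

3. Grow the swap strain, its wild-type parent and a deletion in the same background under the same conditions, so that you can test adults of the same age together.

4. Prepare assay plates with a 50 mM NaCl plug and let the gradient develop overnight.

5. Test all three strains on the same day, with several plates per strain and 100–200 adults on each. After 40 minutes, count the animals in the salt zone, A, and the control zone, B.

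6. Compute (A−B)/(A+B) for every plate, and use those values as your replicates.

7. Confirm that wild type and the deletion separate clearly, then estimate how far the swap strain lies from each.

A verified strain that fails gives you a complete answer, whatever PTEN could do in another construct. Word the entry around the allele: for a deletion-like result, record that scarless replacement of the daf-18 reading frame with PTEN cDNA does not preserve salt chemotaxis. Go ahead with the swap as planned.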